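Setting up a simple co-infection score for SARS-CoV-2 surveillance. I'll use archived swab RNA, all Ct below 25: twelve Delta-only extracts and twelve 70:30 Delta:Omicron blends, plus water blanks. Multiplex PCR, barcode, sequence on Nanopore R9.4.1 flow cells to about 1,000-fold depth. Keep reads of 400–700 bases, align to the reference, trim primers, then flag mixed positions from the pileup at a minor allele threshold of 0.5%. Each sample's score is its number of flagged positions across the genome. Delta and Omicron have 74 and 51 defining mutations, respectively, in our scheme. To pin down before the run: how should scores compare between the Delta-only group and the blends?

The obvious expectation is that Delta-only samples score near zero, while blends score up to about 125, somewhat less for shared mutations, because the lineages' distinguishing sites carry a minor allele near 30%.

That requires sequencing error to stay below the threshold. At 1,000-fold depth, 0.5% is only five reads, while R9.4.1 reads have error rates of roughly 5%, with substitutions alone around a percent or more. Length filtering and primer trimming do not remove these errors, and extra depth only measures them more precisely. Thousands of positions, possibly most of the 30,000-base genome, will be flagged in every sample. Many true mixed sites would have been flagged anyway, and the few gained will be swamped by variation in coverage and read quality. Water blanks will not reveal this.

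So both groups will have huge, overlapping scores. Raise the threshold to roughly 15–20%, count only substitutions at sites distinguishing the lineages, and mask any that look mixed in Delta-only extracts. The blends should then separate clearly.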